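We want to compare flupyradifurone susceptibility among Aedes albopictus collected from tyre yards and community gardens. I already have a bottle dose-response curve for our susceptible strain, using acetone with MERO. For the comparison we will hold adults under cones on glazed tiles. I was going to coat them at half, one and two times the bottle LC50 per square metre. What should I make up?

Fix your MERO level first, then calibrate over about five orders of magnitude. Flupyradifurone can be a hundredfold or more weaker on tiles, so all three proposed doses could kill almost nothing. Matching by area suits insecticides applied in plain acetone.

Try 2000 ppm MERO, provided adults tolerate it without insecticide. Holding that constant, test your susceptible strain from 500 down to roughly 0.006 mg/m² in fivefold steps, then choose comparison doses around the transition. This guidance rests on sparse Anopheles evidence, so repeat your curve with freshly coated tiles.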